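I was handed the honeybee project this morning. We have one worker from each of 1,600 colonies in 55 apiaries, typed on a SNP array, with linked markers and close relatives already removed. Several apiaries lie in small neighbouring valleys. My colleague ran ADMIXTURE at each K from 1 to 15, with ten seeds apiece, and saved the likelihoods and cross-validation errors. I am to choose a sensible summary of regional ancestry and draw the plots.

With this many bees and possibly some subtle valley groups, I wonder briefly whether K needs to go into the hundreds. That concern belongs to individual clustering in BAPS, where K is a ceiling that also governs how fine the initial partition is. Small groups lost in a coarse start can stay lost across replicates. There I would score an apiary-level clustering and lift the ceiling until the individual search did at least as well.

But these runs came from ADMIXTURE, which fixes K. Asking for 500 would fit 500 ancestry components, with no merging down to a handful. There is no ceiling doubling as a starting condition, so that remedy has no role here.

I will proceed normally. At each K, I will compare likelihoods across seeds to check convergence, then plot cross-validation error and choose a value at or near its minimum. If error is still falling at 15, I will extend the range. Then I will align component labels and plot the chosen fit alongside any similarly supported neighbours.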